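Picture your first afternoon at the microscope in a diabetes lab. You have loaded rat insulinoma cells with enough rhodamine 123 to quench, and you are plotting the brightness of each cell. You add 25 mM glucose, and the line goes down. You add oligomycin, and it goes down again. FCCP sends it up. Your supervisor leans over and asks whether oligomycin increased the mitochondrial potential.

Say yes, and you may be announcing a hyperpolarization that never happened. Most of that light comes from mitochondria, and oligomycin can dim them without increasing their potential. So ask the nucleus, whose dye follows the cytosol. Spatially high-pass filter your movie, project its maximum over time, and choose a nuclear spot that mitochondria never reach. Measure it unfiltered, subtract background, and divide by baseline. Hyperpolarization lowers this signal, and FCCP should lift it. Plot the filtered mitochondria too. If they fade while the nucleus stays level, your second dip is no evidence of hyperpolarization.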